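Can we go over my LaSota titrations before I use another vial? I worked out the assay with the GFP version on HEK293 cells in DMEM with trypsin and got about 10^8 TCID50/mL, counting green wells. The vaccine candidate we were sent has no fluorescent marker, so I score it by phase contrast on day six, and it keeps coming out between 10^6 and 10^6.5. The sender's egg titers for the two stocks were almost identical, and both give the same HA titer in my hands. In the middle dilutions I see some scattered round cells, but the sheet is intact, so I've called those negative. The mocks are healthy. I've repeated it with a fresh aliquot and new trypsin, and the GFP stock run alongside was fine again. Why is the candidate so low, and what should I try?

Most likely your readout is missing infected wells. LaSota can cause only scattered rounding in HEK293 cells, which GFP scoring hides, so your round cells may be positives. Matching egg and HA titers argue against a weak stock.

Before thawing another vial, score a GFP plate blind by phase contrast, then by fluorescence. A similar gap points to scoring, but agreement doesn't exclude it, because the candidate's CPE may be subtler.

If you still have the candidate plates, test each well by HA, mixing 50 µL of supernatant with 50 µL of 0.5% chicken red cells for 30 minutes at room temperature, alongside mocks. Alternatively, fix and immunostain for NDV NP, which is more sensitive.

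Then titrate both stocks on adherent Vero cells in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin. On days four and seven, score aggregates and monolayer disruption against trypsin-treated mocks. Visibility varies with construct and medium, so confirm your first calls by staining. Use the same readout for both stocks from now on.

If staining confirms the gap, the candidate probably infects or spreads less well in those cells, so compare both by EID50. DF-1 cells would need staining, as they may show no CPE.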